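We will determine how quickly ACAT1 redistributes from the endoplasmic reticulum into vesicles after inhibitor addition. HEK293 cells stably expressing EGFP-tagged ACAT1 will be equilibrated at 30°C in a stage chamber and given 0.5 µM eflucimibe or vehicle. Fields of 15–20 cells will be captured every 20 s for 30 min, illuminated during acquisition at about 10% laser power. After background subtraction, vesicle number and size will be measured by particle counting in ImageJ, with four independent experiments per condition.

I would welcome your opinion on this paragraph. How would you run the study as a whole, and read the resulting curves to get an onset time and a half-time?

Particle counting works best on separate bright objects against an even background, whereas your starting material is a network with bright junctions. Some junctions will be counted, and new vesicles will register only once they are bright enough. This would matter if false counts rivalled the response, but vesicles that concentrate the enzyme should stand out well. Fixed size and circularity limits, with a pretreatment baseline, should handle it. Apparent sizes near the diffraction limit will partly reflect brightness.

Time-lapse imaging also assumes that the specimen tolerates the light. About 90 brief exposures at 488 nm and modest power are ordinary for EGFP in HEK293 cells, although 10% means different doses on different microscopes. To mimic your effect, light would have to generate vesicles, which identically imaged vehicle cells would reveal. Drug-specific photosensitization is unlikely because eflucimibe has no chromophore expected to absorb appreciably there. Comparing the final frame with a previously unilluminated field in the same dish checks both damage and bleaching cheaply.

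I would run the study essentially as written. Hold focus, record about five minutes of baseline, and add prewarmed drug or matched vehicle with prompt mixing, calling that time zero. Apply one threshold rule throughout, express counts per cell, and subtract the baseline and vehicle trend. Define onset as the first of three consecutive frames exceeding baseline by three standard deviations, and half-time as the time from addition to half the plateau rise. If vesicles merge, so that number falls while size grows, use total vesicle area or intensity for the half-time. If there is no plateau by 30 minutes, extend the recording. Derive both times for each of the four experiments and report them as the kinetics of detectable vesicle formation at 30°C, sampled every 20 seconds and including drug entry.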